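Inducible T7 RNA polymerase is used to test how well silenced yeast DNA is shielded from transcription. Shielding looks strong two hours after induction but weak under continuous exposure, possibly because the enzyme exploits occasional openings.

Pooled stem cell screens seek factors that trigger differentiation. Potent factors act within a day, but their cells then divide slowly and die more often, so a harvest days later loses strong hits.

In both, the system keeps changing after it responds, and waiting erases the evidence.

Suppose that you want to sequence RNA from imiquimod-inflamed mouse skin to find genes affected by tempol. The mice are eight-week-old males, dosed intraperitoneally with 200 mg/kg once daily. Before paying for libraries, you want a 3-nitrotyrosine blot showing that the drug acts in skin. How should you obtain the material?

Here too, a triggered response has time to unwind.

| System | Trigger | Early sign | What erodes it |
|---|---|---|---|
| Yeast | Polymerase induction | Blocked transcription | Gradual escape |
| Stem cells | Factor induction | Altered cells | Overgrowth by neighbours |
| Skin | Tempol injection | Less nitration | Possibly fresh nitration after clearance |

Next-day skin would make an active drug look inert. The signal falls within 30 minutes of dosing but regains diseased levels by 24 hours, even when pathology improves.

Set aside a blot cohort, since acute dosing could disturb the RNA profiles. Euthanise each mouse 30 minutes after its last tempol or vehicle injection, and snap-freeze the skin. Confirm that diseased vehicle skin exceeds healthy skin in whole-lane signal, then compare tempol with vehicle.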